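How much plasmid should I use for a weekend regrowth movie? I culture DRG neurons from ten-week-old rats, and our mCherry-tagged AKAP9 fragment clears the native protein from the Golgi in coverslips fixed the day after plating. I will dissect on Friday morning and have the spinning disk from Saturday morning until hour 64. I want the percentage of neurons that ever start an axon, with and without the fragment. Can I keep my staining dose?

What stands out is that you validated the fragment at one day and plan to film until hour 64. It works for staining at 24 hours or brief EB3 movies near 36, but longer expression costs too much viability. Dead neurons would exaggerate your block. A lower dose might behave differently, but that is unproven, and the window is poorly mapped, so you would need your own survival curves.

For this booking, use CRISPR. On Friday, nucleofect one rat's cells with membrane GFP and BFP-marked Cas9 targeting AKAP9, at 0.5–1 µg each and at most 2 µg combined. Replace the medium after two hours. Run a separate non-targeting reaction. Despite needing protein turnover, knockout is fast enough in these neurons to hold off initiation throughout your session.

Take frames every 15 minutes at 20–50 ms. On Sunday, at 48 hours, fix a spare dish to verify AKAP9 loss against GM130. Score blind, and report initiators as a percentage of living, initially axonless, BFP-positive neurons per rat, after checking that both groups survive equally well.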